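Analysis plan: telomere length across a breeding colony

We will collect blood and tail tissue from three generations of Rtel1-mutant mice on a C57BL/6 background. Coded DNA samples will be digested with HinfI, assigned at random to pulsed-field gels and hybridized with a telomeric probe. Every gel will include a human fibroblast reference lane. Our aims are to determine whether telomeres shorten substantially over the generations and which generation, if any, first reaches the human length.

A terminal restriction fragment (TRF) includes nontelomeric DNA as well as repeats. In blood and tail from these mutants, its mean length can run about 10 kb above the median repeat length found by sequencing. The human excess can be around half as large, although that figure rests on one engineered fibroblast line. A generation level with the reference lane could therefore already have considerably shorter repeats, and neither coding nor randomization would reveal it.

For the first aim, we will compare mean TRFs across generations within each tissue, since gels track large losses within a line.

For the second, we will submit 1–10 µg of high-molecular-weight DNA per sample, including the human reference, for multiplexed NanoTelSeq long-read sequencing. To reduce bias from truncated reads, we will rank reads by decreasing length and retain those exceeding the running median telomere length plus 100 nucleotides. Because accuracy against known-length standards remains unestablished, both species will be processed identically.

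We will designate a generation as human-length only on the basis of its sequenced repeats.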